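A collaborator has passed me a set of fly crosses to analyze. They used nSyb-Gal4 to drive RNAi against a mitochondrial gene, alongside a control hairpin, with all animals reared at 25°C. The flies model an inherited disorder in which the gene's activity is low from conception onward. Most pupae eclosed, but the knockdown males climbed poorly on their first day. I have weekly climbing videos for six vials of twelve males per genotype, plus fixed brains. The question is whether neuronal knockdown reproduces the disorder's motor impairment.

Poor climbing on day 1 after normal eclosion catches my attention. In an experiment meant to begin knockdown in adults, it would suggest that RNAi had leaked during development. That happens with trimethoprim-stabilized Gal80-DD, which cannot fully hold back nSyb-Gal4 at 25°C. The remedy there is to raise the flies at 18°C on 1 mM trimethoprim and switch them to plain food at 25°C once they emerge.

Here the disorder is present from conception. The hairpin is supposed to act in developing neurons, and there is no intended off period for it to leak into. Early impairment belongs to the phenotype being modeled, and suppressing it would make the model less faithful. Standard rearing was right, so I can analyze what I have.

First, I will confirm from the records that the genotypes were matched for age, genetic background, crowding and time of testing.

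Second, I will have the videos renamed so that I score them blind. For each vial, I will count the fraction of flies above the same height at the same interval after the tap, averaging any repeated trials.

Third, I will plot all six vials per genotype at every age, including day 1, and note deaths that change the denominator.

Fourth, I will fit genotype, age and their interaction, with vial as a random effect, and report the differences with confidence intervals. I will keep the absolute scores, because dividing by day-1 performance would erase part of the answer.

Fifth, I will examine mitochondria in the fixed brains and ask for an independent hairpin or an RNAi-resistant rescue, as I would for any knockdown.

If the deficit holds up, I will write that neuronal knockdown through development and adulthood impairs movement from the first adult day. That answers the question without any change to the rearing.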